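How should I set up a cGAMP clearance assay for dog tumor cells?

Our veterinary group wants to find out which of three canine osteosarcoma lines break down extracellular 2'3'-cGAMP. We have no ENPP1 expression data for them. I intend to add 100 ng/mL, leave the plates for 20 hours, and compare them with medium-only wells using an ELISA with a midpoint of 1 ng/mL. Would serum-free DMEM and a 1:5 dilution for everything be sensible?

Best answer: You may not need to starve them, and 1:5 is too little dilution for any well that retains its cGAMP. With 10% Gibco 12676029 charcoal-stripped FBS, your dose lasts the night on ENPP1-negative mouse MC38 cells and is degraded when they express active ENPP1. Persistence on canine cells is something you will have to check, so include parental MC38 as a reference if you can.

Begin without cells or inhibitor. Incubate 100 ng/mL cGAMP in replicate wells of DMEM, with and without 10% of that serum, and compare time zero with 20 hours at 37 °C. A fall beyond replicate scatter only with serum means you need a different lot. A fall in serum-free wells too means you should review your technique and the ELISA.

If both hold, run your lines in that serum without a protective inhibitor, which would hide the activity you are looking for. Try 1:100 first for medium-only and MC38 wells, and read each uncharacterized dog line at 1:100, 1:20 and 1:5.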